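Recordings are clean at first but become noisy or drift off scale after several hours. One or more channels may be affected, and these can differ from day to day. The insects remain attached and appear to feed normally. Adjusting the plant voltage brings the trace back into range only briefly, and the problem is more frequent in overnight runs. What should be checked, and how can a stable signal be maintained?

Assuming these are electrical penetration graph recordings, the likeliest cause is an unstable contact between the plant electrode and the soil. Drying soil and electrode polarisation both shift the offset, so adjusting the plant voltage helps only briefly. Water and drain the pots an hour before recording, cover the soil to slow evaporation, and push freshly sanded, rinsed copper electrodes deep into the root zone. If drift persists in moist soil, try silver/silver chloride electrodes.

Next, check for leakage paths as humidity rises overnight. With a gigaohm input, even a film of condensation or honeydew matters. Stand each pot on its own dry plastic support, keep leaves clear of the cage and other plants, and clean probe inputs and holders with a swab dampened in distilled water, then alcohol. Keep the temperature steady and humidity below about 60%.

The insect connection can also deteriorate while still holding mechanically, because silver glue cracks or lifts from waxy cuticle. Use fresh, well mixed glue, let it dry fully, leave slack in the gold wire, and check the joint at the pin.

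To separate these causes, work on a channel while it is misbehaving. Moisten the soil first, then replace the plant electrode. Recovery points to drying or the electrode surface, respectively. If neither helps, dry the supports and input, then try a freshly wired insect. Finally, swap probes with a good channel to see whether the fault follows the probe. When several channels fail together, compare the time with lighting, heating and humidifier cycles, and check that the cage has a single earth connection.

For the next overnight run, warm up the amplifier for 30 minutes, let the electrodes settle in the soil, and start at about 50 times gain to leave headroom. Log temperature and humidity, and run one channel with a fixed resistor of about one gigaohm replacing the plant and insect. If that also drifts, investigate the room or electronics.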